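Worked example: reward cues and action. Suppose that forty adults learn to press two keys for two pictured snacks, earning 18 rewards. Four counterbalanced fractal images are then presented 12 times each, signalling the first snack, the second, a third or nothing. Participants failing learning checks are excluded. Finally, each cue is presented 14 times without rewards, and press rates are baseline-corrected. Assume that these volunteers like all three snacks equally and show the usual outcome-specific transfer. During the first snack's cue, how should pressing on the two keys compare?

A volunteer reaches the test having learned two separate things: which key earns which snack, and which fractal announces which snack. When the first snack's fractal appears, it calls that particular snack to mind, which in turn favours the action that used to earn it. The second key earns something equally liked, but the cue gives no particular reminder of it.

One possible concern is that a silent picture might grip this person less than a sound would, or draw attention away from pressing. However, the volunteer has been watching these images throughout training and has passed the learning checks. Both keys are also compared during the very same image, and the fractals are counterbalanced. To reverse the comparison, the visual format would have to favour the key for the other snack, and nothing here would make it do so. Modality could alter the size of the effect, but it is very unlikely to alter its direction.

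As the test continues, the volunteer sees each cue 14 times and receives nothing, so expectation and effort may fade. For this to erase the result, the cue's meaning would have to be lost almost immediately. Knowledge of which snack goes with which cue and key usually outlasts the decline in overall pressing, and the assumption of the usual specific transfer means that it is still guiding behaviour. Later trials may simply contribute a smaller difference. Since the snacks are pictured, there is also no gradual satiation from eating them during the task.

During the first snack's cue, baseline-corrected pressing should therefore be higher on the key that earned the first snack than on the key that earned the second. The matching key should rise above baseline, while the other should change little or may fall as effort shifts away from it. Any general invigoration would be shared by both keys and would leave that ordering intact.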